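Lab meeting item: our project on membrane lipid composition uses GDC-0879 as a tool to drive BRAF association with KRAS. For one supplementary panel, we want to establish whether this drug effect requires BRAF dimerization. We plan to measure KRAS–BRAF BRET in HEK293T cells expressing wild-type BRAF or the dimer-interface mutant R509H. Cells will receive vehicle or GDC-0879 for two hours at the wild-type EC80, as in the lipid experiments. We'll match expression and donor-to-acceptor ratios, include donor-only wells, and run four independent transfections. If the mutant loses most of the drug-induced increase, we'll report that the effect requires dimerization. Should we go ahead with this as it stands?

The inference requires that R509H remove dimerization while leaving the drug's opportunity to act unchanged. Matched expression and donor-to-acceptor ratios dispose of abundance artifacts. Both constructs carry the same tags and receive the same vehicle, and a direct drug effect on luciferase brightness should largely cancel in the BRET ratio, with donor-only wells supplying the background. Four transfections are reasonable for a large effect.

The mutation, however, has a second consequence. Arg509 lies at the end of the αC helix, whose position couples the dimer interface to the drug pocket. GDC-0879 binds the αC-in conformation that dimerization stabilizes, so weakening the interface may also reduce drug occupancy in cells. Meanwhile, a bound inhibitor could promote KRAS association by loosening BRAF autoinhibition, without any need for a dimer. A mutant that responds fully at higher concentrations is therefore a credible possibility.

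The chosen dose is sensitive to exactly this. For a simple hyperbolic response, the EC80 is four times the EC50. An illustrative tenfold loss of potency would lower the response from 80% to about 29% of an unchanged maximum. Nearly two thirds of the increase would disappear, meeting the proposed criterion even though the mutant remained fully capable of responding. Matching the lipid experiments makes the dose relevant, but does not separate these explanations.

As it stands, the panel risks reporting reduced potency as a requirement for dimerization. The single dose should be replaced by a full titration of both constructs, plotted with their vehicle baselines so that an already elevated mutant signal is visible. A mutant curve that plateaus well below wild type would support dependence on the dimer interface, whereas a right-shifted curve reaching a similar maximum would argue against a requirement. A completely flat curve would leave drug binding unproven, and would justify saying only that R509H abolishes the response.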